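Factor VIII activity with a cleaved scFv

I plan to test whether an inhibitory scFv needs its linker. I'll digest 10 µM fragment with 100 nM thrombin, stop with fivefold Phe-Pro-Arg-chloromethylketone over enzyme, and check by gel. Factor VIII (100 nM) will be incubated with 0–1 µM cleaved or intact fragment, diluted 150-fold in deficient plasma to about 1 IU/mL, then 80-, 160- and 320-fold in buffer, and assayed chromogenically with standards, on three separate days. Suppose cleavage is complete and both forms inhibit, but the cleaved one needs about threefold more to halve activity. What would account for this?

An scFv's linker keeps VH and VL at high local concentration. After cleavage they can still pair noncovalently and form the binding site, but they separate more readily, especially on dilution.

Could leftover chloromethylketone contribute? At 1 µM fragment it is at most 50 nM, and the further dilution of at least 12,000-fold leaves about 4 pM, far too little to affect the assay's proteases. It would also make the cleaved form look more potent.

The threefold shift is therefore best explained by less stable VH–VL pairing, which lowers the effective affinity for factor VIII. The linker helps potency but is not essential for inhibition.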